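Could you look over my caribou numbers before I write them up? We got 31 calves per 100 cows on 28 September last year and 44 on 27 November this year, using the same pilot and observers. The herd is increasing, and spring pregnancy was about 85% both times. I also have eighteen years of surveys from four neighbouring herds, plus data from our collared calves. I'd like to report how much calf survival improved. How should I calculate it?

First find out whether it improved at all. Your second flight was 60 days later in the season, and that does not make it conservative. Ratios can go up despite calf deaths, perhaps because cows with young are slow to join the groups that observers spot. In an increasing herd, your delay might add about 20 calves per 100 cows, which exceeds your gap of 13. The support for that figure is narrow and observational, so use your regional records as follows.

1. Fit ratio = intercept + b × day of year + c × year, giving herds random intercepts. Analyse increasing and declining periods apart, and take the slope for increasing ones. Make sure dates have not tracked year so closely that the effects are inseparable.

2. Use 28 September as the reference, provided the records span both your dates. Last year stays at 31, and this year becomes 44 − 60b.

3. Calculate the difference, 13 − 60b, at your estimate and at both confidence limits, whatever the p-value. Include each survey's sampling error, for example by resampling groups. This step decides your conclusion, because a slope of just 0.22 per day erases the gain.

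4. Convert the adjusted ratios to calves per cow and divide by 0.85. Last year's survival is then about 0.36. This requires negligible cow mortality, and it will run low if your spring work missed barren cows.

5. Estimate survival to 28 September from the collars. Later-born calves tend to fare worse, so use a Cox model with collaring date standing in for birth date, and average its predictions over the herd's birth dates. The two approaches may agree only loosely.

If the range from step 3 includes zero, write that the observed ratio was higher but that better survival could not be distinguished from survey timing and sampling error.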